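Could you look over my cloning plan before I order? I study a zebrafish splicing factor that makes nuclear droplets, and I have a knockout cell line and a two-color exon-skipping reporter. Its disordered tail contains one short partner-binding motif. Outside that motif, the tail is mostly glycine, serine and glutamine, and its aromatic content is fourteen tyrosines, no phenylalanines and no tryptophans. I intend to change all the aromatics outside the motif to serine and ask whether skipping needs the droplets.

Your design is a sensible one to order. Replacing all aromatics is risky when it removes several types together, because one may drive condensation while another supports activity. That happens in TDP43, where changing phenylalanines is enough to block droplets and also removing tryptophans damages splicing. Your target segment contains only tyrosine, so your construct is already a single-type substitution, and there are no rarer types to preserve or test.

1. Change the fourteen tyrosines to serine and leave the motif intact. Use the same tag and vector as for wild type.

2. Image both proteins over the same range of nuclear concentrations, so that low expression cannot pass for an inability to condense. If the droplets are hard to resolve, swap the RNA-binding domains for a fluorescent protein in a construct used only for screening.

3. Purify both full-length proteins and test them up to and beyond the cellular concentration. Do this with and without RNA, since RNA can bring back some condensation.

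4. Put the variants into your knockout cells. For each cell, take the ratio of the skipping-dependent color to the constitutive color, then plot it against tag intensity. Include wild type, a tail deletion and an RNA-binding deletion as reference points for partial activity.

5. Make stable lines close to native expression and measure several endogenous target exons. These can respond differently from a reporter.

If the mutant stays dispersed and restores skipping, you have good evidence that visible condensation is unnecessary for those exons in this line. That would still allow tiny assemblies, a modest efficiency benefit or a role in the whole fish. If it fails, report that the tyrosines matter and that a requirement for droplets remains unresolved, as you would for any loss-of-function mutant.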